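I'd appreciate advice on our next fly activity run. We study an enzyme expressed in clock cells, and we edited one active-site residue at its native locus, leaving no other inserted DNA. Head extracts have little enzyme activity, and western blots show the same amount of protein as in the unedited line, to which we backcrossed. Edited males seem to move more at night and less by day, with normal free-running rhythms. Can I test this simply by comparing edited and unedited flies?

Your enzyme is made from its own locus in its normal amount, and that makes your proposed comparison appropriate. I would ask for more if you were overexpressing it with tim-Gal4. In that design, even an unrelated protein can shift activity between day and night while the clock runs normally, so you would need to show a difference from proteins such as β-galactosidase and luciferase under the same driver. Your flies make no extra protein, and those crosses would tell you nothing about the edit. Go ahead as follows.

1. Verify the genotypes of the backcrossed stocks. If you have a second, independently derived edited line, include it as the usual guard against linked mutations.
2. Raise edited and unedited flies side by side, and collect about 32 males of the same age from each line.
3. Intermix their tubes in one incubator. Collect five days of light-dark data and then at least four days in constant darkness.
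4. For every surviving fly, work out (D − N)/(D + N), with D as mean daytime activity and N as mean nighttime activity. Keep the light-dark and dark records apart, and use subjective day and night for the latter.
5. Look at D and N themselves to check your impression that both have changed. Estimate period and rhythm strength from the dark records.
6. Compare the indices by Welch's t-test, or by ANOVA with Tukey's test if you have more than two lines. State the effect size and its confidence interval.

If the edited flies differ reliably, you can report that the active-site substitution changes the distribution of activity across the day. Since the protein is present at its usual level but has little activity, reduced catalysis is the natural interpretation. The edit is present throughout the animal, so leave open which cells produce the behavior.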